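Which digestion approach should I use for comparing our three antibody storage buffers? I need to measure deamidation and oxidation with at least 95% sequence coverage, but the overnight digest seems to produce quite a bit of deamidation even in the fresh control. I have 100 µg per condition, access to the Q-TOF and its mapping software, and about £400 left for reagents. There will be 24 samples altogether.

I'd use a short trypsin digest at near-neutral pH, since long, warm, alkaline incubations drive artificial deamidation. Digesting 20 µg per sample needs about 50 µg of trypsin altogether, which should fit your budget.

- Denature in 6 M guanidine hydrochloride, 50 mM Tris, pH 7.2, with 5 mM DTT for 30 minutes at 37 °C.
- Alkylate with 15 mM iodoacetamide for 30 minutes at room temperature in the dark.
- Exchange into 50 mM Tris, pH 7.0, using spin desalting columns, because residual guanidine inhibits trypsin. Include 10 mM methionine to limit oxidation.
- Digest at 1:10 enzyme to protein for one hour at 37 °C.
- Acidify to pH 2 to 3, then run promptly or freeze at −80 °C.

First, digest the fresh control for 30, 60 and 120 minutes, and choose the shortest time giving 95% coverage of both chains with reproducible peak areas. Allow two missed cleavages, and check that deamidation assignments (+0.984 Da) aren't isotope peaks.

If coverage falls short, add a separate chymotrypsin digest. If background deamidation still masks buffer differences, a low-pH kit such as Promega's AccuMAP is the better option, though check the price and expect more missed cleavages.

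Randomize the 24 samples and reinject a control throughout, since oxidation can creep up in the autosampler.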